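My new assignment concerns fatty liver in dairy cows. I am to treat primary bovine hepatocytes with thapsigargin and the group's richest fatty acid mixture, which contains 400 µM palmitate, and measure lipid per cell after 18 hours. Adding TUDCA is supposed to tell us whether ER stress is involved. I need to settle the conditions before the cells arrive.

I can't trust a negative at that load alone. In one human iPSC-derived hepatocyte line, TUDCA cuts lipid at 0–50 µM palmitate yet fails at 200 µM. I don't know the bovine cutoff.

So I'll compare 500 µM TUDCA pretreatment against vehicle at 0, 50 and 400 µM, with 25 µM oleate, 1 µM thapsigargin and matched albumin. Fatty-acid-only partners will isolate thapsigargin's share, alongside carrier and thapsigargin-only controls. Blaming ER stress will also take a knockdown that lowers lipid and stress markers. If rescue survives 400 µM, I'll stay there. If only low loads show it, I'll switch.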